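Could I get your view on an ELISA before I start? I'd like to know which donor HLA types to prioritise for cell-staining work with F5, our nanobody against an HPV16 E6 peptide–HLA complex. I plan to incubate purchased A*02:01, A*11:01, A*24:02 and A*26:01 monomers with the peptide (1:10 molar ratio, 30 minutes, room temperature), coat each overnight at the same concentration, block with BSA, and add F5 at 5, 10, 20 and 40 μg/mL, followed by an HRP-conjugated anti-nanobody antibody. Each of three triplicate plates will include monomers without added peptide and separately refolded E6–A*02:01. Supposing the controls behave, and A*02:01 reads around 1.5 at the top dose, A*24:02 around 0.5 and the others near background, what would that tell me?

The colour reports F5 retained in the well, so I first ask whether it could appear without any E6–HLA complex. F5 binding to HLA alone would show in the wells without added peptide. Excess peptide could adsorb to the plastic and bind F5 directly, but A*11:01 and A*26:01 receive the same excess and stay near background. That makes free peptide an unlikely source.

Could unequal coating create the ranking? These monomers have nearly the same size and fold, share β2-microglobulin and go on at the same concentration. I would expect modest differences, whereas explaining 1.5 against 0.5 needs roughly threefold, and explaining background needs almost complete failure to coat.

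Loading is less certain. A 30-minute incubation depends on the resident peptide leaving and E6 fitting that groove. A peptide-dependent A*02:01 signal, backed by the refolded control, would show that loading worked there. A weak or blank well for another allele could reflect either poor loading or poor recognition. That limits what I can say about F5's intrinsic specificity, but matters less for choosing donors, since staining also requires the allele to hold the peptide.

I would read your result as peptide-dependent recognition of A*02:01, with weaker apparent recognition of A*24:02 and none detected for the others under these conditions. I would prioritise A*02:01 donors, then A*24:02 donors who lack A*02:01, and put A*11:01 and A*26:01 last. The absorbance ratio is not an affinity ratio, and the cell staining will establish whether naturally processed E6 is detectable.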